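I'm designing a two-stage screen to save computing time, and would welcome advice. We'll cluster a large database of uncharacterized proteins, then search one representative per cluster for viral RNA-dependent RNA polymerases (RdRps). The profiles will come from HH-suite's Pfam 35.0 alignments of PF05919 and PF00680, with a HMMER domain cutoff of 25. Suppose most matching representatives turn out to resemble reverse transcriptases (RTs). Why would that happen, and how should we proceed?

Those profiles do return mostly RT-like proteins at that cutoff, enough to make a viral list about ten times too long. Clustering offers no protection, since RT clusters have representatives too.

The likeliest explanation is that each alignment contains RT-like sequences as well as a distinct RdRp group. It isn't proven, because RTs are common, distant cousins of RdRps and might clear a low bar even with an RT-free profile. Comparing hits against both families helps in either case.

Draw a tree for each alignment, and find the branch with named RdRps and the branch with maturases and group II intron proteins. Make one profile per branch. Then score each matching representative against the pair, and advance only those for which RdRp wins. People have worked this way before, though they didn't establish how many true RdRps it sacrifices or whether a tougher cutoff does as well.

Finally, reject representatives that match an RT strongly in BLAST or show an RT-like core in PalmScan, and expand only the remaining clusters as candidates.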